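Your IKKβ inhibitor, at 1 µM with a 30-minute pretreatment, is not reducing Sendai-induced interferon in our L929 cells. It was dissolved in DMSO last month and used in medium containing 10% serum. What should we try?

My best bet is that the response needs little IKKβ, so interferon can stay normal even if the drug works. Sendai strongly activates IRF3 through TBK1 and IKKε, and NF-κB matters most for IFNβ early or with weak stimulation. Measure IL-6 in any saved supernatants, as it depends much more on NF-κB. Also try tenfold less virus and measure Ifnb1 and IκBα mRNA at 4 to 6 hours, since overnight accumulation can hide a delay.

There are three other possibilities, likeliest first:

- The dose is too low. Many IKKβ inhibitors are nanomolar against purified enzyme but need several micromolar in cells, especially with serum. I'd need the compound's name to be specific, but BMS-345541, for example, is usually used at 5 to 10 µM. Try 0.3, 1, 3 and 10 µM with a one-hour pretreatment, keep the drug present during and after infection, and match DMSO across wells, ideally at 0.1%.
- Serum is binding the compound. Compare 2% with 10% serum during treatment, with a vehicle control for each.
- The stock has precipitated or degraded. A month frozen in DMSO is usually fine, but make fresh aliquots if it has been repeatedly thawed or shows crystals. Dilute into warm medium and mix immediately.

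The quickest way to separate these is to pretreat with your dose series, add 10 ng/mL mouse TNF for 15 minutes, and blot for total IκBα alongside unstimulated cells. An effective dose should prevent its degradation. Keep this short, because TNF kills L929 cells over longer incubations.

If IκBα is still lost at 10 µM, repeat with fresh stock in low serum, then switch to another inhibitor such as TPCA-1. That compound also inhibits JAK signaling, so read Ifnb1 directly rather than using an interferon bioassay. Check viability at whichever dose you choose.

If IκBα is protected but interferon is unchanged, the response is probably largely independent of IKKβ under your conditions. If you simply need to block induction, use the TBK1/IKKε inhibitor MRT67307 at 1 to 2 µM, which also makes a good positive control.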